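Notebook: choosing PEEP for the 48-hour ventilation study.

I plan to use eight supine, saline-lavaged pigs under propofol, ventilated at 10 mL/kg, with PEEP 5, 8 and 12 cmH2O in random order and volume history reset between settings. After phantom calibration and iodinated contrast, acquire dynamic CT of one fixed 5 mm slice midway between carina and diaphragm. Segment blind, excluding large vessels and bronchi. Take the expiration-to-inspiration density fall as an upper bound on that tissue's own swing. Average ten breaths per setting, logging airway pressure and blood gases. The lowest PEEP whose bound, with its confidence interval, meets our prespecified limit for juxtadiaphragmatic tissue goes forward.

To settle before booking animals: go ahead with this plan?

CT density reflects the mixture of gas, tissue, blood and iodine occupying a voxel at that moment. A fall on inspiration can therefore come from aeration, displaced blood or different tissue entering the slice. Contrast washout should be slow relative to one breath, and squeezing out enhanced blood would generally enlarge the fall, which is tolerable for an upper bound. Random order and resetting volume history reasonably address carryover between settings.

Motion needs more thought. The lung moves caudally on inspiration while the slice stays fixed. The inspiratory image thus contains tissue that began a few millimetres nearer the head. Which assumption about that tissue remains untested? The plan needs it to be at least as well aerated as the tissue that left. Collapse at the lung bases makes this seem likely, but says little about so short a distance, and nothing in the protocol measures it.

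The answer comes from a small amount of experimental data in pigs rather than from first principles. Between diaphragm and heart, density tends to rise towards the hila. Denser lung enters the plane on inspiration and offsets part of the real fall, so the supposed ceiling is more likely a floor. A PEEP whose true swing exceeds the limit could then go forward into the 48-hour study. Not every laboratory finds this gradient, so it must be checked locally.

The plan should change before animals are booked. Record three adjacent slices during ventilation and regress density on position to establish the local gradient. Then choose PEEP from the density change in the same tissue, followed by deformable registration of expiratory and inspiratory volumes at each setting. A fixed-plane fall that meets the limit should not by itself count as a pass.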